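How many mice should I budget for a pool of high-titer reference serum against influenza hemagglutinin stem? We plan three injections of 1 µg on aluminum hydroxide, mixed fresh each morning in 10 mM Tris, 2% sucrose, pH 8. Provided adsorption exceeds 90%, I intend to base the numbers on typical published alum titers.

Best answer: Deterioration of stored vaccine would be most people's worry, but you are mixing it fresh. I'd question forecasting performance from a bench property, which can look ideal while a subsequent step fails. A drug dried together with cellulose, for example, can show high solubility yet release slowly.

Your bench property is adsorption, and it will probably lead you to budget for more antibody than you get. This antigen binds alum well in low-salt Tris–sucrose but immunizes mice poorly. It does much better with near-physiological salt, though the evidence covers only one strain.

Switch to 5 mM Tris, 2% sucrose and 140 mM NaCl, pH 8, as final concentrations after adding the alum. Verify binding and folding, and pilot 0.1, 1 and 10 µg with equal aluminum. Then calculate your mouse numbers from the titers and variability at the dose you pick.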